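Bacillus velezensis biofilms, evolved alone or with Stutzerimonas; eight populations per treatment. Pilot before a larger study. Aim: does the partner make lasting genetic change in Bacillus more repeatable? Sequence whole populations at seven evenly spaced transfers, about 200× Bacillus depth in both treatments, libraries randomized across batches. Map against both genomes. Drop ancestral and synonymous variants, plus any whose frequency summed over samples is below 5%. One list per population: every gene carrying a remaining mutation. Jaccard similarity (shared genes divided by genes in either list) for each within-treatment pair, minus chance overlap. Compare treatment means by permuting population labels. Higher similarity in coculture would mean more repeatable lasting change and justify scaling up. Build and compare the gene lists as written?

Several possible artefacts are already handled. Equal Bacillus depth gives similar detection in both treatments, randomized libraries guard against batch effects, and mapping to both genomes limits misassigned partner reads. Subtracting chance overlap addresses differing list lengths, and permuting whole populations respects the fact that pairs share members.

The remaining issue is what earns a gene its place on a list. Overlap between gene lists is a natural measure for endpoint clones, where each mutation has survived in a lineage to the end. These lists instead pool whole populations over seven times. A mutation that reaches 6% once and vanishes counts exactly as much as one that fixes. Because frequencies are summed, even a variant hovering at 1%, about two reads per sample, can qualify if it is called. The lists therefore record what was ever detected, whereas the aim concerns what lasted.

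Would that affect both treatments equally? There is no assurance of it. The partner could change Bacillus population size or competition among lineages, and hence how many mutations appear briefly. The same readily mutated genes might flicker in every coculture while different ones ultimately win, raising similarity without any more repeatable lasting change. Conversely, scattered transients could dilute a real set of shared winners. Neither the chance correction nor the permutation distinguishes these cases, so the comparison could mislead in either direction about scaling up.

I would not build the lists as written. The planned sequencing already supplies the remedy: define persistence in advance, for example at least 10% frequency, or about 20 reads, at both of the last two sampled transfers, and list only genes carrying such a mutation. Then run the same corrected Jaccard comparison and permutation, and base the decision to scale up on that result.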